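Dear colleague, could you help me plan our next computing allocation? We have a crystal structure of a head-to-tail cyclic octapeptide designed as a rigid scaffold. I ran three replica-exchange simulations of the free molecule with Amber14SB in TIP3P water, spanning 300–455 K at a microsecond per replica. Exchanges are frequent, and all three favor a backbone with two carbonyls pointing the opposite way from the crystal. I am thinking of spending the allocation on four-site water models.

Hold off on the water. Reversing those carbonyls may take a concerted flip of adjacent ψ angles, which Amber14SB can make rare even at 455 K. Your three runs could share one kinetic trap, and frequent exchanges would not reveal it. That explanation is likely but unconfirmed.

Start by plotting the mismatched dihedrals against time for each replica, looking for trips in both directions. Then spend most of the allocation on a hotter ladder with the same force field and water, going high enough to see repeated flips. If your favored backbone fades at 300 K, that points to trapping.

Next, make two separate changes: use simulated tempering, and swap Amber96 ψ terms into Amber14SB. Question the model's equilibrium preferences only if the backbone keeps winning while flipping freely.

For a working structure, run both Amber96 and Amber14SB with both samplers in generalized Born solvent, which is far cheaper. Merge equal numbers of equilibrated 300 K frames, align and cluster them, and use the biggest cluster's centroid. Protocols tend to make different mistakes but share the native fold.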